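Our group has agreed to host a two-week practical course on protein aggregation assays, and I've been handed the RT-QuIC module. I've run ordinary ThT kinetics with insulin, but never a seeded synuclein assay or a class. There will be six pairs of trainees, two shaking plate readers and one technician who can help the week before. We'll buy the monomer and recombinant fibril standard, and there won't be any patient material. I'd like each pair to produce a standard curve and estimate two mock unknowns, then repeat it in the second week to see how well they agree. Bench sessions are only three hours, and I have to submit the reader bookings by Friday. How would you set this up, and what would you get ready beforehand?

Book both readers Monday to Thursday in both weeks, plus the preceding week for piloting. Load on Monday and analyse on Thursday. Three pairs share each plate, with 32 wells each covering five tenfold standards, a blank and two unknowns in quadruplicate.

Start with 100 µL reactions containing 0.1 mg/mL filtered monomer, 40 mM phosphate (pH 8), 170 mM NaCl, 10 µM ThT and six 0.8 mm silica beads. Use 42 °C, alternating minutes of 400 rpm shaking and rest, reading at 450/480 nm.

Have your technician establish the dilution range on both readers, preload beads and freeze single-use aliquots of monomer and concentrated fibrils from single lots. Dilute standards and unknowns fresh each Monday, since freezing fibrils diluted in water can shorten lags, especially at low doses, and skew the comparison between weeks. Keep the pilot curves as backup data.

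Plot threshold time against log dose, expecting severalfold differences between estimates. Keep pairs on the same reader, add seeds at a separate bench, and discard plates sealed.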